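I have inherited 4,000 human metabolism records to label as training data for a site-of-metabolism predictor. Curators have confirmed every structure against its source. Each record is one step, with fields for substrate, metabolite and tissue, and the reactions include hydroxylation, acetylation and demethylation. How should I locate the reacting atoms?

Wrong structures are the obvious fear, but curation has dealt with those.

More important is that many products gain atoms from a donor that is never listed. Automatic matching can disguise such a gain as a transfer within the molecule, implicating a bystander.

With no oxygen or acetyl donor recorded, a substrate carbonyl could be that bystander, and my predictor would learn that it is reactive.

This probably accounts for RXNMapper's weakness on unbalanced pairs: roughly half its labels are exact, compared with two-thirds from maximum common substructure (MCS) alignment, and partly correct ones are three times as common. LocalMapper does as well as MCS, though all this rests on one database.

I will standardise charges and tautomers and align by MCS. For additions, I will label the atom gaining a neighbour, and for demethylations, the departing carbon. Then I will audit 140 random records, keeping exact, partial and neighbour-only matches apart and examining partial ones for old atoms placed in new groups.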